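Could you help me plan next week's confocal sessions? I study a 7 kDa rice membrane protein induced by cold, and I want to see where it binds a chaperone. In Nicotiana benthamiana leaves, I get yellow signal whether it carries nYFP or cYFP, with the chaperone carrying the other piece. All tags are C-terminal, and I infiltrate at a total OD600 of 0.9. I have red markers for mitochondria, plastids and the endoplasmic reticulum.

Put both fragment assignments against all three markers, and compare the six mixes side by side. Signal from both does not mean they occupy the same organelles. Either piece can cover targeting information on such a short protein, and neither brightness nor tag size reliably identifies the faithful version.

Next, reduce your total OD600 to about 0.3, or 0.1 per strain, and view living tissue after three days. Include negative and single-fluorophore controls. Follow with a density series, because heavy expression can add locations or produce aggregates at thresholds that vary by construct.

Meanwhile, clone N-terminal fusions of the rice protein and give them the same marker panel, since changing ends can redirect a complex. Also examine each partner alone with a complete fluorescent tag.

For each configuration, collect about ten regions in each of three experiments and calculate Pearson and thresholded Manders coefficients, with a Costes significance test. Report any disagreement, and check untagged protein by immunolocalization before declaring it absent from an organelle.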